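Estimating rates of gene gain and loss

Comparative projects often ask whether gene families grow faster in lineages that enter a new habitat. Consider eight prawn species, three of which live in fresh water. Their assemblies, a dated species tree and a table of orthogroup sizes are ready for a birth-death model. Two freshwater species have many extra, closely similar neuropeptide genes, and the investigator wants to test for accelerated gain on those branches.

The model treats every count as host genes, so validate the table before fitting it. A large integrated DNA virus can contribute one intact, intron-containing, host-like gene per copy. Relatives carrying different amounts of that virus will then appear to have gained or lost genes rapidly.

For each near-identical group, align the flanking regions and extend any shared sequence into a consensus reaching both termini, possibly hundreds of kilobases apart. Look for viral polymerase, capsid and envelope genes with protein and profile searches. Map the consensus to all eight assemblies and calculate, for each:

Element copies = total nonoverlapping matched length / consensus length.

Compare this with half the element-host junction count and with the number of similar neuropeptide genes. Agreement is a clue, while position inside the element decides each assignment.

Remove virus-borne genes from the table, list them separately, and flag unresolved fragments. Check the remainder for allelism, then fit the rates. The frequency of this artifact across taxa is unknown, so subtract only copies that the sequence evidence supports.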